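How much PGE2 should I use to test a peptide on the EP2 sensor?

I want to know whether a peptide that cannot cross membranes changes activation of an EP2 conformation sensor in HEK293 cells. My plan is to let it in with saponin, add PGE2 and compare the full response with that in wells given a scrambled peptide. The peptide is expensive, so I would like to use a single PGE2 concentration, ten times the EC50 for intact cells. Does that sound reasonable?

That dose may give you only about half the maximum. Permeabilizing these cells makes PGE2 less potent at EP2, even in matched buffer, so a peptide that merely shifts potency could look as though it changes the full response. Labs don't all get the same result here, so spend a few peptide-free wells finding out.

Set up intact and saponin-treated cells with the same buffer, albumin and reader. Give both your planned dose, follow it with a saturating dose, and divide the first response by the second. You can trust the comparison if the intact cells reach about 90% or more and a further addition raises neither signal.

If the saponin wells also reach about 90%, keep your dose. If they hardly move, look at the raw baselines, since extra PGE2 won't revive an unresponsive sensor. If they respond but fall clearly short, take an EC50 five to ten times higher as a first guess. Run 0.3 to 1,000 times the intact EC50 in permeabilized cells, fit the curve, and test your peptide at a dose on its plateau.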